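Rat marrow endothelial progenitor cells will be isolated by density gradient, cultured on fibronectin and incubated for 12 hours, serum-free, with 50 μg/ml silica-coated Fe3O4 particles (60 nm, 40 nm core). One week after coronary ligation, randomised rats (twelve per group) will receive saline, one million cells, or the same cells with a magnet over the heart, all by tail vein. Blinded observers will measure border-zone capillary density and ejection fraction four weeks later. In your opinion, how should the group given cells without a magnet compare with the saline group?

If I follow one of these cells, it first spends twelve hours without serum, taking particles into its endosomes. Could that leave it unable to migrate or support vessel growth? Free iron can cause oxidative damage, and heavy loading can hinder movement, but the silica shell slows dissolution and 50 μg/ml is a moderate dose. Attached to fibronectin, the cell should mostly just slow its division overnight. Erasing the benefit would require a large loss of viability or secretory function, which I think is unlikely under these conditions.

Next the cell is detached, waits in a syringe and enters the tail vein. Within seconds it meets lung capillaries narrower than itself. Most of its companions lodge there, and many die or are cleared to the liver and spleen over the following hours and days. My rough estimate is that a percent or less settle in the heart, meaning thousands of cells up to about ten thousand. This loss matters much more than the label does, and it limits the size of any benefit.

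If my cell reaches the border zone, it finds a week-old infarct. Is it too late? Most of the threatened muscle has already died and homing signals are declining, but granulation tissue is still building vessels and the ventricle is still remodelling. The cell can help by secreting angiogenic factors for a few days, and it need not survive four weeks for the resulting capillaries to be counted. Cells trapped elsewhere may also contribute some circulating signals.

I would therefore expect cells without a magnet to do modestly better than saline, with somewhat higher border-zone capillary density and a small advantage in ejection fraction, roughly a few percentage points. With twelve rats per group, that functional difference may not reach significance. I would attribute a weak effect mainly to poor delivery, with particle damage an unlikely explanation.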